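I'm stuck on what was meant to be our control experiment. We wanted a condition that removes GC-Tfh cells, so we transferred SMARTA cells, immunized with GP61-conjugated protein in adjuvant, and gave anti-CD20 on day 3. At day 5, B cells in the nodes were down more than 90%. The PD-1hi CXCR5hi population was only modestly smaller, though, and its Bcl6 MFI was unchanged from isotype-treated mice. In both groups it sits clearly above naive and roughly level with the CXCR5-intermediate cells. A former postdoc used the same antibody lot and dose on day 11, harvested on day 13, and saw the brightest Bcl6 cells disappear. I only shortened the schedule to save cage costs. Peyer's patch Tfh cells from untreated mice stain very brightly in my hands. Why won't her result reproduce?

You probably harvested before GC-Tfh cells had formed. Cells can be PD-1hi CXCR5hi before germinal centers exist, while carrying only intermediate Bcl6. Early Bcl6 and CXCR5 expression is driven largely by dendritic cells, whereas her day 11 treatment hit established, B cell-dependent GC-Tfh. Your isotype group supports this: its PD-1hi CXCR5hi cells have no more Bcl6 than the intermediate cells, so there was no bright population to lose. Depletion and staining both look fine.

1. Return to dosing on day 11 and harvesting on day 13.
2. The late rise in Bcl6 may not hold in every model, so confirm that controls have Fas+ GL7+ B cells and SMARTA cells with Bcl6 above the CXCR5-intermediate level, staining Peyer's patches alongside.
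3. Compare Bcl6-bright SMARTA numbers per node, since MFI can hide a subset's loss.

If cage costs still matter, pilot untreated, immunized mice on days 8 and 10, and dose once germinal centers and that bright population are present.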